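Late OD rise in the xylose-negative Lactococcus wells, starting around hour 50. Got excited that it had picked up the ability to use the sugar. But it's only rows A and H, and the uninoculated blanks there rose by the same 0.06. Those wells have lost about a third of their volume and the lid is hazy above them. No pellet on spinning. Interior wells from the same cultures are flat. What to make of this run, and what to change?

This is evaporation at the plate edge. The blanks rose by the same 0.06, the affected wells lost a third of their volume, and nothing pelleted, so I have no evidence of xylose use. The hazy lid is probably scattering light, with the changed meniscus and concentrated medium perhaps contributing.

I'll exclude rows A and H, note why, and check columns 1 and 12 for volume loss too. The interior wells still stand as no growth on xylose over this run, using interior blanks for subtraction. There's nothing to isolate or sequence.

Next time I'll use only the inner 60 wells at 200 µl each, with blanks among them, and fill the perimeter with 200 to 300 µl of sterile water. Lactococcus doesn't need aeration, so I can tape the lid edge or use a clear seal and shake only briefly before reads. Prewarming the plate and setting the top heater 1 to 2 °C warmer, if the reader allows, should limit fogging. I'll include glucose wells to show the inoculum is healthy and wells without sugar to measure background growth.

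If the plate still dries out, I'll run the long incubations in capped tubes at 30 °C. A future rise is worth chasing if it beats the sugar-free control, gives a pellet and lowers the pH.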